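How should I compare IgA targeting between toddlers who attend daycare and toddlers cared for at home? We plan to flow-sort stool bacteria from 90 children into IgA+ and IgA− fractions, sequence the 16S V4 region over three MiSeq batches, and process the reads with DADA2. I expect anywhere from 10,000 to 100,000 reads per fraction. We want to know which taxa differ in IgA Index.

**Best answer:** Most people would rarefy everything equally and compare the groups. However, the overall index profile still varies with how unequal each child's two raw libraries were, although depth itself may not be the cause.

Before rarefying, save rel_depth = log2(IgA+ reads / IgA− reads) for each child. Test it alongside batch by PERMANOVA on Euclidean distances between profiles, then put both in each taxon's model. This adjustment is workable, but it hasn't been shown to improve accuracy and could remove real coating differences. Report your daycare comparison both with and without rel_depth.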